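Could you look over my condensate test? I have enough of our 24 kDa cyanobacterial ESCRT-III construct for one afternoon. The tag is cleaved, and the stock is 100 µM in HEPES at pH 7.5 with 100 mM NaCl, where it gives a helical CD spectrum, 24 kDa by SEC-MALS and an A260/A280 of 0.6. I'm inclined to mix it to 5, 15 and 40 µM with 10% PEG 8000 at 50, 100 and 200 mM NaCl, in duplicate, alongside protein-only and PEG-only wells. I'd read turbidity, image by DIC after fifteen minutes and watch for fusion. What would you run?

Your stock looks like a sound starting point. The helical spectrum and monomeric mass argue against unfolded or already assembled material, the absorbance ratio makes substantial nucleic acid contamination unlikely, and cleavage removes the tag as a likely driver of condensation.

The obvious concern with an ESCRT-III protein is that filaments, rings or amorphous aggregates could raise turbidity just as droplets do. Your imaging largely deals with that. Round bodies that merge and relax into a single sphere are good evidence of liquid behaviour, whereas clusters that merely stick together are not. Turbidity with nothing resolvable by DIC would suggest small assemblies, and spheres that never fuse would remain ambiguous, since droplets can stiffen within fifteen minutes. Bubbles or particles from the crowder should also show up in the PEG-only wells.

Ten percent PEG can push many proteins into droplets, so a positive result would not by itself establish condensation in cells. Your protein-only wells will show whether crowding is required, and the salt and concentration series will show how readily it happens. Likewise, these proteins often form large oligomers, so your monomeric construct may behave differently from the native assembly. Both points limit the eventual claim, but neither undermines a first test of whether this construct can form droplets.

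The mixing is also feasible. At 40 µM, the protein stock occupies 40% of the volume and contributes 40 mM NaCl, so even your lowest salt condition is reachable with a concentrated, salt-free PEG stock.

I would run the grid exactly as you describe. Fluorescent labelling or electron microscopy would use up scarce protein and time before you know which conditions deserve them.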